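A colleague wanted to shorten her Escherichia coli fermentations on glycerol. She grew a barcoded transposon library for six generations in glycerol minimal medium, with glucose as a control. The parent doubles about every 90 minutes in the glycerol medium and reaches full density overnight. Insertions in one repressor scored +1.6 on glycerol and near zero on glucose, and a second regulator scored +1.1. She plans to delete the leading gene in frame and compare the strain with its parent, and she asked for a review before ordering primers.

Her plan is sound. Starting with the leading gene alone becomes risky when a library is selected on something the parent cannot use. The typical mutant then stands still, so a barely growing one can earn an enormous score while a second repressor keeps part of the pathway shut. That situation calls for building a double deletion alongside both singles.

Her parent, however, reaches full density on glycerol overnight. Every necessary step is already expressed, and her scores were measured against a growing population. Fitness is roughly log2(final abundance/initial abundance), centered on the typical gene, so +1.6 means about threefold enrichment over competitors that were themselves dividing. It is reasonable to read that as a growth advantage, and the runner-up gives her no particular reason to build a double now.

She should check that independent insertions in the gene agree, make the deletion, and run replicated growth curves against the parent on glycerol and glucose. If lag or rate improves without a loss of final density, she can keep the strain.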